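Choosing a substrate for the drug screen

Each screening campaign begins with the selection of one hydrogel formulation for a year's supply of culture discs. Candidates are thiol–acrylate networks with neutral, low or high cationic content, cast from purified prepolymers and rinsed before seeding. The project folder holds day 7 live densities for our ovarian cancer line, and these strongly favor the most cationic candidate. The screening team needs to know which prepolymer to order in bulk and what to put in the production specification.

Hold the order until the ranking has been tested on dialyzed gels. Rinsed gels probably retain residues that hinder attachment, and high charge can compensate, so the existing counts may eliminate good candidates.

1. Dialyze cured discs of every candidate for several days in excess water, changed daily. Purifying the prepolymers does not ensure a clean gel.
2. Disinfect for one hour in 70% ethanol. Keep rinse-only and ethanol-only comparators, because ethanol may also extract residues.
3. Wash all discs three times in sterile PBS, equilibrate in medium for one hour at 37°C and seed together beside plastic controls, so the groups are comparable.
4. Count after a few hours and on days 3 and 7. Check spreading, which can lag behind numbers.
5. Calculate cationic-to-neutral density ratios and test the charge-by-purification interaction by two-way ANOVA on biological replicates. If neutral gels catch up, drop charge as a requirement. Recovery is not established for every line.
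6. Specify a dialysis time at which neutral counts plateau. Confirm stiffness and swelling before ordering, because ester crosslinks can hydrolyze.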